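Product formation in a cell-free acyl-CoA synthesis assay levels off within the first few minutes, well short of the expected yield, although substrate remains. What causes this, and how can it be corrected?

Most likely, hydrolysis of the product is balancing its synthesis, especially in a crude extract containing thioesterases. Incubate authentic acyl-CoA with and without extract. Loss only with extract calls for purifying the ligase, while loss in buffer calls for a lower temperature and a pH near 7.

If the product is stable, split a stalled reaction and add one thing to each portion. Rescue by inorganic pyrophosphatase (1 U/mL) indicates pyrophosphate inhibition, common with AMP-forming ligases. Rescue by MgATP indicates depletion, so add phosphoenolpyruvate, pyruvate kinase and adenylate kinase, which also clear inhibitory AMP. Rescue by CoA suggests depletion or oxidation, so supply more with 0.5 mM TCEP. If only fresh enzyme helps, run cooler with 10% glycerol.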